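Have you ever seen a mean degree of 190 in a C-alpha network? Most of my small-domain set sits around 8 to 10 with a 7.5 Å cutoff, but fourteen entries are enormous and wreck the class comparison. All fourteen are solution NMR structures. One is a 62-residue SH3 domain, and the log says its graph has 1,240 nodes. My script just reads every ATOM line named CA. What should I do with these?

Your script is reading every model in each NMR ensemble as one protein. The 1,240 nodes are exactly 62 residues times 20 models. Because the models are superimposed, each residue connects to its own copies and to all the copies of its neighbours, which inflates the degree about twentyfold.

Keep all fourteen entries and rebuild their graphs:

- Use one model per entry. Stop reading at the first ENDMDL line, or take structure[0] in Biopython. The first model is the usual choice unless the header names another representative.
- If you want the ensemble spread, build a separate graph for each model and average the metrics, still counting each protein once. Avoid averaging coordinates, which distorts the geometry.
- Select the intended chain and keep one alternate location per residue, since your crystal structures may contain smaller duplications from the same script.
- Add a check that the node count equals the number of distinct modelled residues, then rerun the whole set.

The SH3 domain should return to 62 nodes and a mean degree of around 8 to 10. If any NMR entries then look low, check for floppy tails, which are often absent from crystal structures. Trim everything to consistent domain boundaries, and repeat the class comparison without the NMR entries to confirm that the experimental method isn't driving the result.

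If you are comparing all-alpha with all-beta domains, expect degree and clustering to overlap at 7.5 Å even after this fix. Scan finely between 5 and 6 Å, since in a narrow window near 5.5 Å helices form contact triangles while sheets form few.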